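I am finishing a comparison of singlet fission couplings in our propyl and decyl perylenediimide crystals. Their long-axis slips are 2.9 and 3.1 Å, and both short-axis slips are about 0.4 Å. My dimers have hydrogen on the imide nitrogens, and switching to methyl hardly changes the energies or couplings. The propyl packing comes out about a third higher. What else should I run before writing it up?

Rerun both with at least ethyl, aligned with the real chains, leaving the cores fixed. At your slips, chain hydrogens probably sit above the other molecule's π system. Neither of your caps reaches there, so their agreement does not establish convergence, and neither do steady energies. Restoring the contacts can shift each coupling up or down, by as much as about twofold, enough to overturn your order. Evidence that ethyl suffices is slim, so check against full propyl and decyl at one affordable level, lengthening if needed. Report a winner only if its lead clearly exceeds the remaining discrepancy.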